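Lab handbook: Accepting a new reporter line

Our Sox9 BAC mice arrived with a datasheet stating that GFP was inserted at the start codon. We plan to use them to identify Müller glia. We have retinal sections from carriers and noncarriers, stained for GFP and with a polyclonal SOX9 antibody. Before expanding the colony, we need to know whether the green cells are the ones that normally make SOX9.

1. Compare SOX9 staining between genotypes in single confocal planes. SOX9 is nuclear, so cytoplasmic staining that traces GFP suggests the antibody binds the reporter.
2. Sequence and translate the junction between the 5′ untranslated region and GFP. Whatever the datasheet says, native residues may remain in frame.
3. Compare retained residues with the immunogen, then express any fusion in SOX9-negative cells and stain them to test recognition.
4. If they stain, disregard the overlap, because even wrongly labeled cells would be double-positive. Instead, compare carrier GFP and noncarrier SOX9 against an independent Müller marker.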